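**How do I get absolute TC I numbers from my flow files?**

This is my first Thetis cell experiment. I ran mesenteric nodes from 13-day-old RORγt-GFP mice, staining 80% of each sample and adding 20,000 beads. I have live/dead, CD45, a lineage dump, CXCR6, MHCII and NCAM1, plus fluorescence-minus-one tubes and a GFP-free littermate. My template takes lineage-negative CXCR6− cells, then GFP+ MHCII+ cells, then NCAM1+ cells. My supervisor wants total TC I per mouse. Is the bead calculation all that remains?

A cell lands in your GFP+ gate only if it makes enough reporter to rise above background. TC II–IV generally do, but TC I have the lowest RORγt expression of the four, and their signal straddles the threshold. In mesenteric nodes at around two weeks, expect close to half to look negative. Your template discards them before it ever looks at NCAM1.

You can fix this in the existing files by deleting the GFP requirement.

1. Gate on singlets, live cells and CD45.
2. Gate out the dump, which should cover TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and high Siglec-F.
3. Take the CXCR6− cells so that lymphoid tissue inducer cells are excluded.
4. Draw an MHCII-high gate spanning every GFP intensity. Overlay your old TC I population to help place its lower edge.
5. Draw NCAM1+ using the matching fluorescence-minus-one tube. This separates TC I from conventional dendritic cells, and everything in it counts.
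6. Work out total TC I as events × (20,000 ÷ beads acquired) ÷ 0.8.

Now plot GFP for that final population, with the littermate setting the cutoff. Something over half should be positive. If you see nearly 100%, look for a forgotten GFP parent gate. Give your supervisor the total and both GFP fractions for each mouse. Your original number is still useful for comparison with published counts if you call it RORγt+ TC I.

Don't just double that number, because RORγt expression can shift while cell numbers stay constant. Don't order RORγt-Cre fate-mapping mice for this either, as most of the GFP-negative TC I would remain unlabelled.

The expected split comes from a single reporter, age and site, so validate the gate for other ages, tissues or inflamed nodes. AIRE expression supports the identity of the GFP-negative cells, and sorting and sequencing them is more convincing.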